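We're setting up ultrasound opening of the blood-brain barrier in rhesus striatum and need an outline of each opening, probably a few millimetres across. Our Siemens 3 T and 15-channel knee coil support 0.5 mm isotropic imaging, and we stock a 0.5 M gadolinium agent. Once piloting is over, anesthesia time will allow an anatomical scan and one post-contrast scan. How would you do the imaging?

Resolution is what people tend to ask about first, but half-millimetre voxels will put several samples across an opening of that size.

The harder part is identifying escaped material from a single snapshot while plenty remains in circulation. Such a picture can fail in two ways. Existing differences in the scene can camouflage a slight increase, and material that hasn't escaped can imitate one. Curing the first leaves the second untouched.

In the striatum, MPRAGE supplies the camouflage, so you might underestimate an opening or miss it. FLASH gives more uniform tissue, but its bright vessels can get drawn into the outline and exaggerate your coverage.

I would use T1-SPACE, the T1-weighted 3D variable-flip-angle turbo spin echo, because it also suppresses flowing blood. Take your MPRAGE before contrast, for registration. Set SPACE to TR 700 ms and TE about 6.4 ms, with your 0.5 mm voxels and the echo train from the vendor's T1 preset. Inject 0.2 mL/kg, choose the scan delay from repeated pilot images, and keep both that delay and the time since sonication fixed.

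Other labs have had mixed results, so add a post-contrast gradient echo during piloting, alternate which comes first, and compare contrast-to-noise. On SPACE, large vessels should be dark and the mirrored region free of similar foci. Outline along the whole beam path, using three planes to rule out slow veins and choroid plexus.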